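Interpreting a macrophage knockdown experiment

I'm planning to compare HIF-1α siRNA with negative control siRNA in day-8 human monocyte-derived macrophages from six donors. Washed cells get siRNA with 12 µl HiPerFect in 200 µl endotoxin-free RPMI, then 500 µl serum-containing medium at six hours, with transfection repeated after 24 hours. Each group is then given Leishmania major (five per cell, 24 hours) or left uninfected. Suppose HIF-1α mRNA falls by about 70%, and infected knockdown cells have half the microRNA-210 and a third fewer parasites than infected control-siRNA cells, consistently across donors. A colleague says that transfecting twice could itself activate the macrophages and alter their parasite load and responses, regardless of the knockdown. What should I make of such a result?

Your colleague's mechanism is possible, since macrophages sense both RNA and cationic lipid. The reagent is about 6% of the volume for six hours, falling to 1.7%, so some stress is plausible. However, both groups receive the same two exposures. Shared activation could shift their baseline, but creating your difference would require the HIF-1α sequence to act differently from the control. Such immune or off-target effects occur, but are less economical as an explanation, because microRNA-210 is an established HIF-1α target and falls as predicted.

The timing and sizes also fit. HIF-1α protein turns over in minutes under normal oxygen, while knockdown in nondividing macrophages generally lasts days, covering your infection. Mature microRNA-210 decays more slowly, so a 50% fall alongside a 70% mRNA reduction is reasonable. Leishmania divides roughly once a day at most at this stage, so a third fewer parasites probably reflects uptake or early survival more than replication.

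I would read the result as evidence that HIF-1α supports microRNA-210 expression and parasite load in these transfected macrophages. Double transfection does not undermine that comparison. A second HIF-1α siRNA would strengthen the attribution, though the result would not show that microRNA-210 itself causes the change in parasite load.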